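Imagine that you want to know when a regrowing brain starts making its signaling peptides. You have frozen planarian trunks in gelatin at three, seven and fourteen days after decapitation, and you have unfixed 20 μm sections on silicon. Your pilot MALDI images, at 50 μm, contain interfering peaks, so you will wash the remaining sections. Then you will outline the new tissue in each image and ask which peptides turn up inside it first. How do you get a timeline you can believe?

Take each washed section straight from isopropanol into a critical point dryer, and never let it dry on the way. Your timeline depends on the most delicate tissue in the animal. If that splits or flakes off at day three, you may conclude that a peptide appears late when you have simply lost the place where it was.

Why not reach for the nitrogen line? As liquid evaporates, menisci pull on the pore walls with a pressure of roughly 2γ/r, twice the surface tension over the pore radius. For isopropanol at a radius of 100 nm, that is about four atmospheres. This is the likely reason sections crack, and a desiccator only changes how quickly the menisci arrive. Supercritical CO₂ has no meniscus at all.

So, photograph your section. Give it ten seconds in ice-cold 150 mM ammonium acetate and then, immediately, thirty in pure isopropanol. Submerge it in the dryer in about 10 ml of isopropanol. Admit bone-dry liquid CO₂ slowly for ninety seconds and at normal flow for thirty. Purge for four minutes, or longer if your machine leaves solvent behind. Stay above 1200 psi and 31 °C for another four. Bleed gently to 550 psi, with the chamber warm so that liquid cannot form again, and vent. Take a second photograph.

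Now sublime on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid. To help peptides enter that matrix, use a humidity chamber holding 1 ml of 5% acetic acid for 225 seconds at 85 °C.

Expect less cracking, with neuropeptides still detectable and in place. That expectation rests on qualitative evidence, and losses remain possible. Before you call any peptide undetected, use your photographs to confirm that the new tissue survived. Check also that the interference has gone, and that familiar neuropeptides sit over the ganglia seen in a nuclear-stained section.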